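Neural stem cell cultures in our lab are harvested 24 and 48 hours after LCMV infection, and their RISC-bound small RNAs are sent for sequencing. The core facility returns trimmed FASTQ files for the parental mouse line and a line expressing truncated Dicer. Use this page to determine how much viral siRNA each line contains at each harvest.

1. Align 18–32-nt reads locally to mouse and full-length LCMV sequences, counting multimappers once. Allow up to three soft-clipped bases and include them in length. End-to-end alignment hides added bases.
2. Flag reads beginning at any segment terminus with a non-templated 5′ G, seen as a trailing C in reverse-strand records. Check whether the reference already carries it. These abundant fragments seem largely Dicer-independent and copurify with RISC. Although most are 20 nt, longer forms inflate a plain 21–23-nt count.
3. Retain all other terminal reads, because the ends are also rich in probable siRNAs.
4. Compute 1,000,000 × unflagged 21–23-nt viral reads on both strands ÷ host miRNA reads. Recompute with flagged reads of those lengths included. The filter rests on limited evidence, and the difference shows how much it matters in your sample.
5. Examine both strands for a peak near 22 nt and for 22-nt phasing, especially within the terminal 100 nt. Make sure one sequence isn't responsible. If the peak is missing, label the result "candidate siRNA-sized reads," since length alone cannot establish origin.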